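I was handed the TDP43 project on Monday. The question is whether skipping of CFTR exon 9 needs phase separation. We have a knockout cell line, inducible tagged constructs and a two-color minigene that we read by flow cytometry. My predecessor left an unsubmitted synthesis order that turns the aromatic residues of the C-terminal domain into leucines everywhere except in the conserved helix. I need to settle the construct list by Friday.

What would I learn if that construct failed? Very little. It keeps the helix but removes the two neighboring tryptophans, which help splicing even though droplets survive their loss. I would be blaming condensation for a defect with another possible cause.

I need the narrowest change that works, so I will order phenylalanine-to-serine substitutions throughout the disordered C-terminal segments and keep the tryptophans, tyrosine and helix. That should abolish droplets and leave skipping mostly intact. A separate tryptophan mutant will check for the opposite pattern. Nobody knows how those residues help, so I won't claim a mechanism.

I'll score foci at matched nuclear concentrations, then test purified full-length protein, with and without RNA, to above the physiological level of roughly 5 micromolar. For flow, I'll plot each cell's skipping-to-constitutive ratio against tag signal, beside wild type and deletions of the disordered and RNA-binding domains. Endogenous exons in stable lines at near-native expression come last.

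Rescue would argue that visible condensation is unnecessary here. It wouldn't tell me about tiny assemblies or neurons.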